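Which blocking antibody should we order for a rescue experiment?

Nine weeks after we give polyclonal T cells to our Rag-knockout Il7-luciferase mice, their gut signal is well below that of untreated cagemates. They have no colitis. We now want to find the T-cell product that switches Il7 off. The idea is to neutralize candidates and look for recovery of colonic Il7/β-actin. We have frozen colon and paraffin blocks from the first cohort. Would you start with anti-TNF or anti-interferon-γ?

Run qPCR on the frozen colon before ordering either, because there may be no fall to rescue. Il7/β-actin may well have risen.

T cells consume the excess IL-7 that keeps Rag-knockout epithelium hyperplastic. Fewer epithelial cells give less light, but their disappearance removes β-actin along with Il7, so it barely affects the ratio. Meanwhile, lower IL-7 seems to release receptor-dependent repression of the gene. Not every lab finds this, so check your own cohort.

Count producers in your blocks, then divide the fold change in excised-colon light by the fold change in producer number. If that value and the qPCR fold change both exceed one, your dim images give no reason to hunt for a suppressor.

In that case, spend the money on testing consumption. T cells lacking the IL-7 receptor should leave hyperplasia intact, provided you verify engraftment. Rag-deficient mice carrying only naive T cells of irrelevant specificity should resemble your recipients, which would argue against inflammatory cytokines. Rag-deficient hosts lacking the receptor should start with higher Il7 mRNA and remain unchanged after transfer.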